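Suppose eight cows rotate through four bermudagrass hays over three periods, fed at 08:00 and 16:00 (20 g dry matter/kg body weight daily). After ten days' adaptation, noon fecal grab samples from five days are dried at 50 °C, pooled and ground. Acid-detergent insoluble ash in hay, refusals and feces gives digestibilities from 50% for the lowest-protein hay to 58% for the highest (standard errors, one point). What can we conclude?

Your assay weighs mineral residue, mostly silica, that becomes concentrated in feces as dry matter is digested. Digestibilities of 50% and 58% correspond to enrichments of 2.00 and 2.38 over the consumed hay. If the hays were equally digestible, the enrichments would match unless apparent marker recovery differed by about 19% between diets.

Soil gives the same signal, so unmeasured ingestion would inflate digestibility, while grit sampled in hay but left uneaten would lower it. However, bermudagrass carries substantial plant silica, which reduces the influence of stray dirt, and your refusal analysis accounts for sorting. Contamination would have to be large and follow particular hays through the rotation, which nothing here suggests.

Noon sampling could also miss a daily excretion cycle. With an intrinsic marker, twice-daily hay feeding and long rumen retention, that cycle should be small and similar across diets, far short of 19%.

You can conclude that the highest-protein hay has about eight points greater apparent dry matter digestibility than the lowest at this intake, well beyond the roughly 1.4-point standard error of the difference. The absolute values assume near-complete marker recovery. Protein itself need not be the cause, since maturity and fiber usually vary with it.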